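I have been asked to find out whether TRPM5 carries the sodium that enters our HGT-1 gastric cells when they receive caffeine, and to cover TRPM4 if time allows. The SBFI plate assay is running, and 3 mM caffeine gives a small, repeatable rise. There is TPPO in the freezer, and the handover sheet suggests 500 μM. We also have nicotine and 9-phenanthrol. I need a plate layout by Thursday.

What would the TPPO wells tell me? At that dose in HGT-1, TPPO alone lifts the signal about as much as caffeine, so I should expect the pair to give roughly double. I could wrongly dismiss TRPM5, although silencing it removes most of the caffeine response. Nicotine is no escape, since it lowers resting sodium, and 9-phenanthrol overlaps SBFI's spectrum.

So I will build this on knockdown. I need TRPM5, TRPM4, non-targeting and mock groups, with qPCR showing transcripts down by about 40–70%. Each group gets vehicle and caffeine. The rise is only around 4%, which calls for six wells per condition and at least four independent experiments.

I will read every five minutes at 340/380 nm excitation and 500 nm emission. From the 30-minute ratios, response is R(caffeine)/R(vehicle) − 1, and inhibition is 1 − response(knockdown)/response(control). A reproducible drop supports involvement, provided the rise vanishes in sodium-free buffer.

Lower TPPO doses may behave differently. If I want a blocker too, I will first titrate it alone, looking for an unchanged baseline.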